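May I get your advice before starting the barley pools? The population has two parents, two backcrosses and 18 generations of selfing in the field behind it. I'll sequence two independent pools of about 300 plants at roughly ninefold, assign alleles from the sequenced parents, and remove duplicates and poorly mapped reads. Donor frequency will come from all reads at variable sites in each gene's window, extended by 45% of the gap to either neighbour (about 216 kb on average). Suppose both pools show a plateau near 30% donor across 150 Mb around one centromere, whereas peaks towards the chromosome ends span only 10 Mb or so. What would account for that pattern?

Start from what the pedigree predicts. Two backcrosses give about 12.5% donor on average, and selfing alone doesn't change that expectation, so 30% is a real enrichment if measured correctly. Its width depends on recombination, which in barley is very scarce across large regions around the centromeres and concentrated towards the ends. Selfing also removes heterozygosity quickly, so most effective recombination happened in the early generations.

One concern is that your windows grow where genes are sparse and might blend sites with different frequencies. To manufacture this plateau, they would need to smear signal over tens of megabases. They average 216 kb, and even windows of a few megabases would be small beside 150 Mb. The largest also fall where recombination is lowest, so the sites they combine should have nearly identical frequencies. Distal windows are far smaller than your 10 Mb peaks. Ninefold coverage is noisy at a single site, but combining many sites deals with much of that, and I see no reason to change the windows.

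The more relevant caution is attributing the enrichment to selection. Agreement between pools makes sampling noise unlikely, but both share the population's history. If few backcross plants founded it, or it passed through a bottleneck, drift could lift a whole block from 12.5% to 30%. In a consistently large population, selection is more plausible. Founder numbers and any archived seed would help you distinguish them.

The pattern is best explained by the recombination landscape: the centromeric donor segment has risen as one largely unbroken block, while crossovers have trimmed the distal segments into narrow peaks. Go ahead as planned, and expect the widths to look much more alike in centimorgans. A single favoured locus could carry the entire plateau, so its breadth implies neither stronger selection nor more selected genes, and the distal peaks will localise candidates much better.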